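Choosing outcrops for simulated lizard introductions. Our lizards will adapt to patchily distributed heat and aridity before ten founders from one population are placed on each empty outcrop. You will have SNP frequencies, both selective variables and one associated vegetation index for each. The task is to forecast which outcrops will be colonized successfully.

1. Run a separate latent factor mixed model for every variable. On complex simulated maps, combining drivers and correlated proxies in one fit weakens forecasts, sometimes enough that raw environmental distance wins.
2. Gather the coefficients into B, with L SNP rows and a column per variable, so that one genomic offset covers them all.
3. Compute dᵀBᵀBd/L, scaling the source-to-outcrop differences d like the predictors to keep units consistent.
4. Don't assume the same gain with wild populations or absent drivers, where it remains unproven. For these runs, pick the lowest offsets.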